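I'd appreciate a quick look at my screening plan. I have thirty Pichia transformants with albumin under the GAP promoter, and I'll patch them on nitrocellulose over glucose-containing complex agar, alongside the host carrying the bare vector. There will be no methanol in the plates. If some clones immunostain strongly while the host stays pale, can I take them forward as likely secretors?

Score each clone against the bare-vector patch, just as you propose. Dark staining without methanol causes confusion when someone expects an uninduced AOX1 strain to serve as a blank, since a strong albumin secretor can stain fully on such a plate. Your promoter is GAP, which is constitutive, so production on glucose is exactly what you should expect, and your negative control doesn't depend on switching it off. Run the screen, pick the clearly darker clones, and follow with the usual Western blot of their supernatants.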